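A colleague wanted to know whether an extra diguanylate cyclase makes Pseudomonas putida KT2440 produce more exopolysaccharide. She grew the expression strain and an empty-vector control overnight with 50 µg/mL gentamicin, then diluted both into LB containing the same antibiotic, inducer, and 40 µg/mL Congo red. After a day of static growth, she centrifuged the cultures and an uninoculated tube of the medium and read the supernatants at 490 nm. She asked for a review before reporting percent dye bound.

The assay needs repeating, because gentamicin can precipitate Congo red. That dye sediments with the cells and gets counted as bound. Her uninoculated tube cannot reliably correct the error, since cells may alter the precipitation and less soluble dye remains to measure. She should keep gentamicin in the overnights, pellet the cells, and resuspend them in antibiotic-free LB. Both strains should then start at equal density in LB with dye and inducer only. Every control, including the uninoculated tube, must also be made without gentamicin.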